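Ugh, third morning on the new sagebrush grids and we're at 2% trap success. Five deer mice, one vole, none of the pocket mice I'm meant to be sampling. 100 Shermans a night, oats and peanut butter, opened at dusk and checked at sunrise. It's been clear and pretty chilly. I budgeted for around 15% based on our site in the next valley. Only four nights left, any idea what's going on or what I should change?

My best bet is the cold. Pocket mice cut their surface activity and use torpor on chilly nights, and late in the season they may stay underground altogether. Since deer mice are scarce too, bright moonlight could be contributing, as could unfamiliar traps or simply a poorer site or year.

Today, check that the treadles trip at about 5 g, since light animals can feed and leave. Missing bait or droppings in open traps would give that away. Switch to millet or mixed birdseed with a pinch at the door, tuck traps under shrubs, and leave them in place, closed, by day. Add bedding, plenty of seed and a late evening check. Warm any apparently dead pocket mouse, as it may be torpid.

The quickest test is to run 25 to 30 traps in the next valley for one night. Pocket mice there would point to your new site, so move to sandy or loose soil with small, often plugged burrows. Poor catches in both valleys would point to weather, season or a regional low.

If you need animals more than density estimates, swap the grids for lines through the best sign. If two more nights yield none, save the effort for a warm spell near the new moon.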